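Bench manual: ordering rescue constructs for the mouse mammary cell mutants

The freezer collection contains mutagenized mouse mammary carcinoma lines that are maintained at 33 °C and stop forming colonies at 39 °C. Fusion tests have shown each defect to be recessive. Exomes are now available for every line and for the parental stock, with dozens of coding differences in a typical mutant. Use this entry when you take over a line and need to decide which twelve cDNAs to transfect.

1. Look at the cells before opening the spreadsheet. Hold cultures at 33 °C and 39 °C for about 24 hours and label DNA, actin and tubulin. Knowing which stage breaks lets you shorten the list without guessing how the mutation works.
2. Collect every homozygous or hemizygous protein-altering change that the parent lacks. Above all, keep premature stops, frameshifts and canonical splice mutations, wherever they fall, beside substitutions and in-frame indels. It is tempting to assume that a null would harm both cultures, but heat can make an otherwise optional protein indispensable.
3. Put genes serving the broken process, or one close to it, at the top. The margin allows for different appearances among mutants of one gene. Relax this ranking if the arrest has no distinctive features.
4. Cover both explanations. A protein that heat inactivates suggests a conserved missense change in an essential gene. A protein that heat makes necessary suggests a truncation or damaging missense change, whatever the essentiality score. Those scores usually describe 37 °C, and two more degrees can change the answer. Order good phenotype matches from each class, then divide what remains of the twelve.
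5. Consult the other lines' exomes, because independent hits strengthen a candidate. Having a paralog does not excuse a gene, since relatives may do different jobs. Nor does normal expression, location or assay activity clear a substitution.
6. Transfect wild-type and mutant versions separately. Recovery of growth and morphology with wild type alone implicates the allele. Check for endogenous protein at 33 °C, since absence there points toward a null.
7. Make parental knockouts at 33 °C and compare them at 33, 37 and 39 °C. Failure in the heat, corrected by adding the gene back, shows that the need is conditional.

Heat-labile proteins explain many classical mutants, while evidence on how often nulls do so is sparse. Thresholds may differ in other cells. Do not apply this entry to dominant mutants.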